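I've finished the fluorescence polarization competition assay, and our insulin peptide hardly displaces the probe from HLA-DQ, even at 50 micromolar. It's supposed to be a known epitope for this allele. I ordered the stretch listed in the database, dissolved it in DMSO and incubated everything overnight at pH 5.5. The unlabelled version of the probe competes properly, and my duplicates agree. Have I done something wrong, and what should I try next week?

Probably not. Your control competes and your duplicates agree, so the likeliest explanation is that the peptide really binds weakly. Several insulin epitopes bind DQ poorly yet still stimulate T cells, and a database listing may rest on T cell data alone.

Next week I'd check these, in order:

- For weak binding, titrate up to about 300 micromolar, incubate for 48 to 72 hours at 37°C, and use the lowest DQ concentration that gives a good window. Match DMSO across wells, ideally at 2% or less.
- If the peptide contains cysteine, DMSO may have oxidised it. Compare fresh material with and without about 0.5 mM TCEP, including the control competitor under both conditions.
- Insulin peptides can precipitate near pH 5.5. Spin your top dilution and measure what stays dissolved, and run wells without DQ, since aggregates can raise polarization and hide displacement.
- Check the original paper for both DQ chains and the exact peptide, as some epitopes are modified or hybrid. If your stretch has fewer than four native residues before the nine-residue core, compare a version extended to four. That flank may help stabilise binding, though this is uncertain for your peptide and allele.

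If this is B:9-23 with DQ8, also order the published variant with glutamate at the P9 anchor, which strengthens binding in an otherwise unfavourable register. If that competes while the soluble, reduced native peptide doesn't, report the native IC50 as above your highest soluble concentration, and use a T cell assay to show presentation.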